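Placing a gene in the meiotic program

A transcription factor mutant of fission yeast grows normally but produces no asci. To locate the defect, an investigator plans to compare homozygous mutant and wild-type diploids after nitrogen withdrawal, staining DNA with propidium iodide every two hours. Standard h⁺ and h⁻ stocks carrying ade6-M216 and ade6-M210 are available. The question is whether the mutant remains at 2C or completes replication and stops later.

The reliability of this experiment depends chiefly on how the diploids are made. Complementation at ade6 selects for diploidy without securing the mating-type locus. The resulting cultures include cells that express P or M alone, which cannot begin meiosis and can be mistaken for replication-defective cells. Mated and clumped cells meanwhile add to the high-DNA signal. Colony color and bulk PCR cannot rule out either problem. Use the following procedure instead.

1. Prepare prototrophic mat1-P H1Δ17 and mat1-M H1Δ17 haploids. The deletion in the H1 homology box prevents switching.
2. Place natMX next to one mat1 allele and hphMX next to the other. Delete the transcription factor gene in each parent with a third marker.
3. Include differently colored reporters under the P-specific map3 and M-specific mam1 promoters.
4. Cross on malt extract agar. One day later, streak on yeast extract agar containing both nourseothricin and hygromycin, which selects for both mat1 alleles.
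5. Take young colonies, before overgrowth induces meiosis. Start cultures at OD600 0.025 in minimal sporulation liquid containing nitrogen but no amino acids.
6. Harvest at 0.3–0.5 after overnight growth. Give three nitrogen-free washes, resuspend in that medium at 0.5, and begin sampling.
7. Exclude aggregates during cytometry, which normally leaves about 70–95% of cells. Confirm that starved cells lie mostly on the diagonal of the two-reporter plot, and that wild type forms spores within 24 hours without conjugating.
8. Compare the mutant with mei3Δ, which arrests at 2C, and mei4Δ, which replicates but makes no spores. Inspect samples microscopically, because 4C cells may be septating. Wild-type events below 2C are probably spores.

Where conventional diploids are unavoidable, restricting analysis to small cells positive for both reporters supports the same qualitative conclusions.

The role of switching is inferred, as the rebuilt strains also differ in selection. They improve uniformity without ensuring close synchrony. The procedure does not cover newly mated zygotes or Pat1 inactivation, which bypasses mating-type control and can conceal Mei3's separate contribution to S-phase entry.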